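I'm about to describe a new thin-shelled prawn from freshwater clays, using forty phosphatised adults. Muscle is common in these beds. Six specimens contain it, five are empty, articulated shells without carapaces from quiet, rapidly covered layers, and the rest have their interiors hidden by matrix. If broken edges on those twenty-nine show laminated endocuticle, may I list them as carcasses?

Please hold off, because you could be listing moults as deaths. In phosphatised adults of one other freshwater prawn, moults can preserve lamination, including the finest inner layers. That evidence is slender and your species may differ, but you have the material to check.

1. Choose three to five of the muscle-bearing carcasses.

2. Match them with an equal number of clear moults of similar size from the same beds. Your empty, articulated shells are the candidates, given their burial setting and how commonly muscle survives. Select them without looking at lamination.

3. Image existing breaks at matching body positions by electron microscopy.

4. Have someone score inner lamination from coded images, without knowing the groups.

If only the moults consistently lack inner laminae, keep lamination as supporting evidence and confirm the pattern on more specimens or flat sections. If moults retain them, carcasses also lack them, or you cannot establish the two groups independently, the feature cannot sort your material. Until it passes this check, list the twenty-nine as indeterminate.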